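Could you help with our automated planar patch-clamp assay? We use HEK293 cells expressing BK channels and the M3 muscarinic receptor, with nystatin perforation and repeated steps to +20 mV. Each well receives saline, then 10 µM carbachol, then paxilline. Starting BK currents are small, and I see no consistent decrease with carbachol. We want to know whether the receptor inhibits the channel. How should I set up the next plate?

Insert an ionomycin addition before carbachol. M3 receptors release stored calcium, and nystatin pores do not let your internal solution buffer it. Carbachol can therefore stimulate BK through calcium while inhibiting it through another route. More wells will not separate those effects.

Keep 1.8 mM CaCl2 outside and start with 1 µM ionomycin. Once current levels off, deliver carbachol made up in the same ionomycin solution, then finish with paxilline. Subtract the paxilline-resistant current and calculate, for each well, inhibition = 1 − I(carbachol plus ionomycin)/I(ionomycin).

With calcium already high, you gain current to inhibit and should prevent any further rise. Avoid switching to calcium-free saline or BAPTA-AM, which would shrink your signal and might shut down calcium-dependent steps in the inhibition.

Reserve wells for carbachol alone, ionomycin followed by vehicle, and atropine added before carbachol, each with its own baseline. The supporting evidence is narrow and comes from native muscle, so image sister cells to verify that carbachol no longer raises calcium. Report any effect as inhibition under elevated calcium.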